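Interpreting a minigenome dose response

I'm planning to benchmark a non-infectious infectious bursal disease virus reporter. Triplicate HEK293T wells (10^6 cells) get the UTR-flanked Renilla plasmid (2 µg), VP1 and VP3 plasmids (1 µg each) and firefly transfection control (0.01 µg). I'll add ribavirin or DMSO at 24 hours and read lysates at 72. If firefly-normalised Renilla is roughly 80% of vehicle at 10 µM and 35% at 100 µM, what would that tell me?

Let's start with what the ratio measures. Renilla reports on the UTR-flanked RNA that VP1 and VP3 act on, while firefly reports on transfection and ordinary cellular expression. We have about 20% inhibition at 10 µM and 65% at 100 µM, so we need to ask whether anything besides reduced viral RNA synthesis could produce that pattern.

Could ribavirin inhibit Renilla itself, or simply depress expression? It is a nucleoside analogue with little resemblance to coelenterazine, Renilla needs no nucleotide cofactor, and removing the medium before lysis leaves little drug in the assay. Direct enzyme inhibition is therefore unlikely. General suppression is more credible, because ribavirin depletes GTP and can slow growth at 100 µM. However, firefly comes from the same cells and should fall too. To explain our result, Renilla would have to be hit almost three times harder than firefly, which is much more than we would expect from a general slowdown. Raw firefly counts and a viability reading will show whether the top dose is stressing the cells.

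We should also consider the floor. Some Renilla may come from plasmid-derived transcripts without any help from VP1, and some was made before dosing at 24 hours. Both would tend to make inhibition look less complete, so the remaining 35% need not all represent continuing polymerase activity. Wells lacking VP1, with and without drug, will measure the background and confirm that the signal we lose depends on the polymerase.

So we would read this as dose-dependent inhibition of minigenome activity by ribavirin, supporting the reporter's use for testing inhibitors. Half-maximal inhibition lies between the two doses, at roughly 50 µM by interpolation, and a fuller dilution series would give a proper EC50. The result would not tell us whether ribavirin acts directly on VP1 or by depleting its GTP supply, which we could explore by adding guanosine.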